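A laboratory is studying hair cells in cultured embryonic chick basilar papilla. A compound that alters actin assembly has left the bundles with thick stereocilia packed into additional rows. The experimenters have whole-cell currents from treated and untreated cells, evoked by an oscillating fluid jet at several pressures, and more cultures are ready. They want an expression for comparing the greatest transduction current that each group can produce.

Suppose that N working channels each pass current i. A sinusoid swings their average open probability through a range f, so the peak-to-peak response is

I1 = N × i × f1.

This equals the maximum only when f1 = 1. Poorly moving rows can hold f1 below one, even on an apparent plateau. More pressure might raise f1, but it can also separate rows and reduce N. Either way, the measurement falls short.

We therefore need to increase f while preserving N. Fix the sinusoid at an amplitude that leaves the bundle cohesive, follow one burst with a small sustained step toward the tallest row, and deliver that burst again:

I2 = N × i × f2.

With voltage constant and the bundle intact, N and i cancel:

R = I2/I1 = f2/f1.

Since f2 cannot exceed one, R > 1 implies that the first burst missed current. Enlarge the step cautiously until I2 stops growing, then compare R and the largest reproducible current between groups.

Nothing here proves that f2 reaches one, so unsaturated responses remain lower bounds. Support is limited to immature mouse cells, so verify in chick that R stays near one without the step.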